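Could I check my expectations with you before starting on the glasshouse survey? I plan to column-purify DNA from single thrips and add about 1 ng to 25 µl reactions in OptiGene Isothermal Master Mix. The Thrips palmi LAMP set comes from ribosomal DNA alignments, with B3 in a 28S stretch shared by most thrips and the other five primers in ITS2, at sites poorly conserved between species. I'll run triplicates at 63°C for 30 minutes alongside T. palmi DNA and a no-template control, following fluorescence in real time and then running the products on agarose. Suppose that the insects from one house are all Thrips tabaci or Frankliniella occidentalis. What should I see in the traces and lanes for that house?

My first thought is whether the conserved B3 site could let these other thrips amplify. B3 probably will anneal to their 28S DNA and be extended, but it is only an outer displacement primer, and alone it gives a negligible amount of linear copying. Exponential LAMP needs FIP and BIP to recognise four sites between them, in the right order and spacing, to form the self-priming dumbbell. Those sites lie in divergent ITS2. For a cross-reaction, both inner primers would have to work on the wrong species at 63°C, which I think unlikely, even for the congeneric T. tabaci.

Next I ask how the samples differ from the controls, apart from species. Unlike the no-template control, they contain insect DNA, so that control cannot cancel out mispriming on a genomic background. But 1 ng is a modest load, and a stray priming event rarely creates a self-amplifying structure within 30 minutes. It is also too little DNA to raise the fluorescence baseline appreciably or show on a gel.

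The samples have also been through their own extractions, so the positive control cannot prove that each one is amplifiable. Column purification leaves little inhibitor, though, and 1 ng contains ample ribosomal repeats. A failed extract would matter if I were relying on it to exclude T. palmi, but it would not change the prediction for insects that really are other species.

I therefore expect flat traces throughout the 30 minutes in all three replicates of every insect from that house, just like the no-template control. Their lanes should show no ladder or product smear, with at most a faint primer haze near the bottom. Only the T. palmi control should give a steep sigmoidal rise and the characteristic ladder of concatemers. I would open the finished tubes well away from the set-up bench, to keep that product out of later runs.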